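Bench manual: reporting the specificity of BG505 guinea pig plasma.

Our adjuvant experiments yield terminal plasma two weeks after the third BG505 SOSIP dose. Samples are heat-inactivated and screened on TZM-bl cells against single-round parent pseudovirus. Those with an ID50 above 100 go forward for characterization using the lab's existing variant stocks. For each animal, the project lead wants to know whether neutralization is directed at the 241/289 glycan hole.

1. **Plate the parent, S241N, P291S and T465N side by side.** Never answer from P291S alone. It abolishes neutralization by some C3/V4 antibodies, making them look hole-directed.
2. **Put the C3/V4 stocks in the same run.** Use the individual 339, 363 and 392 glycan knockouts and the 357–360 and 396 variants, which reveal what P291S conceals. For short samples, trim this group to 339 and 357–360.
3. **Add two kinds of control.** Known hole antibodies should remain active on most C3/V4 stocks. A broad neutralizer shows whether a stock is globally more or less sensitive.
4. **Calculate 100 × variant ID50 / parent ID50.** Score escape below 50%. Lower that line when repeats vary nearly twofold, so noise is not scored.
5. **Read across the entire row.** No single variant is diagnostic.
   - S241N escape with little C3/V4 effect supports the hole, but fusion-peptide antibodies can mimic it.
   - Escape confined to 357–360 or 396 is entered as "C3-region," because C3/V4 and C3/465 both depend on them.
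   - C3-region and 339/392 escape without S241N escape supports C3/V4, even if P291S escapes completely.
   - C3-region and T465N escape, with S241N and P291S largely neutralized, supports C3/465. Mark it provisional, because T465N is untested on guinea pig C3/V4 antibodies and also affects other specificities.
   - Escape by both S241N and C3/V4 variants may reflect several responses, so enter each.
   - Isolated P291S escape is entered as "P291S-sensitive, epitope unresolved."
6. **Confirm the determinants.** A true glycan requirement appears whether the site's asparagine or its serine/threonine is changed. Grafting candidate residues into a related resistant pseudovirus tests whether they confer sensitivity.
7. **Footprint any monoclonals.** Match negative-stain Fab reconstructions to references. Run Fab competition both ways, but only as corroboration, since antibodies can compete without clashing.

This scheme draws on few antibodies and may miss other C3/V4 responses, so follow up odd profiles structurally.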